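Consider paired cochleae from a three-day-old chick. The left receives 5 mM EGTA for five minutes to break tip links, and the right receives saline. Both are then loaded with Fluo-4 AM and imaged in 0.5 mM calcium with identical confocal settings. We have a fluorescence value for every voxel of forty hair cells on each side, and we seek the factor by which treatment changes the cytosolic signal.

A control region emits cytosolic light C plus light T from dye apparently sequestered in organelles. Treatment scales C by r but leaves T unchanged. Writing f = T/(T + C), we obtain

measured ratio = (T + rC)/(T + C) = f + (1 − f)r.

This approaches r only as f approaches zero. In the upper soma, f stays substantial despite brief room-temperature loading, and f = 0.5 turns a true 0.5 into 0.75. Therefore, average intensity between mid-soma and just inside the basal pole, below all apical puncta, and divide left by right. Expect roughly one half.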